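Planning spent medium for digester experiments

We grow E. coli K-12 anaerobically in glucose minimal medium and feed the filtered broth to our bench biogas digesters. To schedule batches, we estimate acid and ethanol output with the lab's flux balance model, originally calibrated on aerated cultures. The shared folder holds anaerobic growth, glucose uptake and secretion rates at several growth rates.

1. Discard the aerobic ATP maintenance values. They total about 70 mmol/gDW/h in fast growth, whereas anaerobic cells need about 20, nearly regardless of growth rate. Closing oxygen alone therefore exaggerates product yields.
2. Close oxygen and fix each culture's measured growth and succinate secretion. Use measured biomass composition where available, because it affects ATP costs.
3. Vary total maintenance until minimum glucose uptake matches the measurement. Fermentative ATP yields are well established, so uptake constrains the total.
4. Regress the totals on growth rate, permitting a flat line. Rescaling the old line would retain its shape.
5. Make the intercept the maintenance reaction's lower bound and the slope the biomass reaction's maintenance cost. Edit ATP, water, ADP, phosphate and protons together to preserve balance, sparing building-block ATP.
6. Validate against acetate, ethanol and formate rates excluded from fitting, because other labs' experience is mixed. Expect ATP production near 35 mmol/gDW/h in fast growth, as much more suggests inflated maintenance.
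7. Refit for any new organism, substrate or growth limitation, since these values may not transfer.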